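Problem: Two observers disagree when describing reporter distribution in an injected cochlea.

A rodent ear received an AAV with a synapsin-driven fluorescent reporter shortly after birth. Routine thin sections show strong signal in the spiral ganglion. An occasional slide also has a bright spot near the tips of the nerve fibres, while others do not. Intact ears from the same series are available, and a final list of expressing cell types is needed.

**Remedy:** Change the cutting plane and thickness. Prepare 220 µm vibratome sections of decalcified cochlea perpendicular to the modiolus, retaining one per turn in which the inner hair cell (IHC) row lies alongside its neurons.

**Likely cause:** The spots may be transduced IHCs. A synapsin promoter does not guarantee neuronal restriction, and AAV-PHP.S can label most IHCs in neonatally injected gerbils, possibly because the local dose is high. Thin mid-modiolar sections meet so few IHCs that widespread expression is easily dismissed.

**Confirmation:** Stain the reporter together with calretinin for IHCs and parvalbumin for neurons. Some neurons also take up the calretinin stain. After clearing, acquire 30 µm stacks, spaced at 3 µm for IHCs and 1 µm for neurons. Accept IHCs as positive if they are more than two standard deviations above mean non-neural background. Tabulate total and positive densities for both populations against untreated animals to reveal any cell loss.

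**Caution:** Other capsids and species may behave differently and must be checked directly. Adding glia or outer hair cells to the list requires further markers.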